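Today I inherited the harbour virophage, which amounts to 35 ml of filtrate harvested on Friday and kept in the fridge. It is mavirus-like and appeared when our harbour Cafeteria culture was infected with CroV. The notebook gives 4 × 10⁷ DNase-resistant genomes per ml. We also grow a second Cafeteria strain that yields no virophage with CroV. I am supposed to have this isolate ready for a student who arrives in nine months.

My instinct is to freeze aliquots, but she needs infectious particles, and freezing reportedly inactivates these. That claim is poorly documented, so I'll test a spare aliquot without depending on it. Could she just induce the harbour culture again? She might get a different mixture.

What I need, then, is a frozen cell clone with this virophage in its genome. I'll make sure the filtrate has had two 0.22 µm passes, then put several doses on our second strain this week, leaving out CroV. After seven days of passaging, I'll wash the cells and look for 0.1–0.3 polymerase B copies per genome. Most cells will carry nothing, so I'll need several plates at 0.3 cells per well. Positive clones and their unmodified parent get our tested cell-freezing protocol.

Before she arrives, I'll thaw a vial and induce replicates with CroV, treating the parent likewise as my negative control. I expect little virophage, so I'll amplify once in the parent at MOI 0.01 or less, with CroV at 0.1. Then I'll sequence it to learn which variant I caught.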